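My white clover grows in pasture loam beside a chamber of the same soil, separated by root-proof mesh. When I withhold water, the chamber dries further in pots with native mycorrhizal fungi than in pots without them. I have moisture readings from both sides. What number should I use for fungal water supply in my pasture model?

Most people would subtract the controls, but drying loam can lose contact with mesh, so hyphae may only restore normal flow. Test your soil first. Dry saturated, fungus-free cores from above, with and without mesh at mid-height, logging tensiometers above and below it. Using a retention curve, match your root-side moisture to the upper reading and predict chamber moisture from the lower one. Controls should fit the mesh prediction. Count only drying beyond the no-mesh prediction as evidence of extra supply in a pasture.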